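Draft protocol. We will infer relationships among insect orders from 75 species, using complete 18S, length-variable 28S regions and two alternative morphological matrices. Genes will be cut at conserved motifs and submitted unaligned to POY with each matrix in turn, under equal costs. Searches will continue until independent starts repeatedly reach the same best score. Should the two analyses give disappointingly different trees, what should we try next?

Comments. Insufficient searching would be most people's diagnosis, but your stopping rule makes it unlikely.

The draft treats the sequences as a constant between runs, although their interpretation is refitted each time. Evidence that can be refitted to suit its partner offers less resistance when that partner is wrong. Here each matrix can draw the nucleotides into an alignment suited to its own tree, equal costs notwithstanding. You might decide that rRNA says little about the disputed orders when its objections have simply been aligned away.

The next attempt should hold structurally established positions still. Limited evidence suggests that this steadies the tree, though it doesn't establish accuracy.

1. Compare the two implied alignments, and look for strong molecular clades that vanish on adding either matrix.
2. Align to secondary-structure templates, verifying stems by compensatory substitutions. Load regions that align confidently across all taxa as prealigned, with gaps as a fifth state.
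3. Submit each variable loop, expanding stem or slipped pairing as a separate unaligned fragment, merging variable stem tips with their loops.
4. Separate non-homologous helices, score each helix's presence once, and omit nucleotides of helices with no counterpart.
5. Rerun with each matrix at weight one under equal costs, and compare with the fixed sites alone. Do not return to the unconstrained trees because they are shorter, since freer alignment naturally costs less.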